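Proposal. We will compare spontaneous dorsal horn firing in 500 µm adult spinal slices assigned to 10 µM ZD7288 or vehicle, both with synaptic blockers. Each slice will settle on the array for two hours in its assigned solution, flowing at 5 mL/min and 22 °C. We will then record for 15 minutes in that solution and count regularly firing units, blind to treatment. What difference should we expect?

Review. A brief, single assessment raises the question of whether slow responders will be scored as failures. Some marrow progenitors, for example, seem barren at the usual one-week harvest because their output peaks after the second week. In slices like these, ZD7288 can need 70–90 minutes to block Ih almost fully, probably owing partly to slow penetration. Counting after only 15 minutes of exposure would make dependent neurons appear resistant and shrink the difference.

That requires the lag to be unfinished when measurement starts. Here the drug flows throughout settling, so recording begins at 120 minutes of exposure, beyond the 90 normally advised.

Since most regular units that survive synaptic blockade are inhibited by a full exposure, expect clearly fewer in treated slices than in the equally aged controls. This would support a role for Ih, though not prove one. The 15-minute recording can proceed as proposed.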